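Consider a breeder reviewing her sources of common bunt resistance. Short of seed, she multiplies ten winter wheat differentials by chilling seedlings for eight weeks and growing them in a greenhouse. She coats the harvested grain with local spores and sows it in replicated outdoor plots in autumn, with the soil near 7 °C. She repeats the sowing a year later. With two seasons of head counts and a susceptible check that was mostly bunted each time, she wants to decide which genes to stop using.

Before interpreting such counts, establish where the inoculated plants spent their lives. When they undergo prolonged, constant cold and then develop indoors, some lines can pass beyond 10% bunted heads despite holding up in the field. A failure seen only under those conditions remains unconfirmed.

Here, the cold room and greenhouse housed the uninoculated parent generation. The plants that met the fungus germinated, overwintered and headed outside. Their scores are ordinary field scores, and the breeder can read them in the standard way.

For each line and season, she divides the number of heads containing any bunted spikelet by the total and multiplies by 100. Her heavily diseased check shows that there was enough infection for low scores to be meaningful. She classes a gene as overcome if its line exceeds 10% in both seasons, and as effective if it stays at or below 10%. Only marginal or contradictory entries need sowing again.

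The way the seed was multiplied calls for no adjustment or extra trial. Her conclusions cover the spores she used, while dwarf bunt and collections from other regions require their own tests.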